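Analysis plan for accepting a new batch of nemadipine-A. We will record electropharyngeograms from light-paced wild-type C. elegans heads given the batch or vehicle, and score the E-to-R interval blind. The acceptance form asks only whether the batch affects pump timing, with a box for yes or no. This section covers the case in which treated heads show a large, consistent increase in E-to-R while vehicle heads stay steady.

Extra scoring is needed when a flat E-to-R is about to be read as unchanged duration, because this drug can lengthen filmed contractions without a detectable shift in that interval. Laboratories differ on this, so a flat result would call for checking our traces out to the later r spike.

Here E-to-R clearly changes, and the form asks only whether timing is affected. Nothing at r could undo that answer. We will compare per-animal E-to-R changes between groups with a two-sided test, report the difference, and tick yes.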